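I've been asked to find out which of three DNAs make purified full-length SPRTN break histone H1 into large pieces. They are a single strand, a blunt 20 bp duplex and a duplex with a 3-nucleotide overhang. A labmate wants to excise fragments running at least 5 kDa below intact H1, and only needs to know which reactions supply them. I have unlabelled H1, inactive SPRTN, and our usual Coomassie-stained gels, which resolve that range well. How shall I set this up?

I first ask whether any product that matters could hide in the intact band. That would be a concern if I had to say whether each DNA activates SPRTN at all, because short blunt duplexes trigger a clip of about 2 kDa from labelled H1, and the remainder might run with the starting protein. Here the job is to find fragments well below that band. Our gels separate those, so the usual stain answers the question.

1. I'll anneal and purify the two duplexes, so that leftover single strands don't contribute fragments to those lanes.

2. I'll mix 2 µM SPRTN, 1 µM H1 and 2.7 µM DNA in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP.

3. I'll prepare the usual no-DNA and inactive-enzyme controls. SPRTN can cut itself when DNA is present, so reactions without H1 will show me which stained bands come from the enzyme.

4. I'll incubate at 30°C and take samples at 0, 15, 30, 60 and 120 minutes, stopping each in SDS sample buffer.

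5. I'll load equal volumes on our standard gel beside a size ladder and untreated H1, then stain with Coomassie and image it.

6. I'll mark every band at least 5 kDa below intact H1 that builds up above the controls and is absent from the reactions without H1. For each one I'll note its apparent size and the time at which it is strongest.

My table will say, for each DNA, whether it gave H1 fragments in the requested range. A lane without them gets the entry "no fragments in this range", which is exactly what my labmate needs to know. Then I'll pass on the DNA and incubation time that give the strongest, best separated bands for excision.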